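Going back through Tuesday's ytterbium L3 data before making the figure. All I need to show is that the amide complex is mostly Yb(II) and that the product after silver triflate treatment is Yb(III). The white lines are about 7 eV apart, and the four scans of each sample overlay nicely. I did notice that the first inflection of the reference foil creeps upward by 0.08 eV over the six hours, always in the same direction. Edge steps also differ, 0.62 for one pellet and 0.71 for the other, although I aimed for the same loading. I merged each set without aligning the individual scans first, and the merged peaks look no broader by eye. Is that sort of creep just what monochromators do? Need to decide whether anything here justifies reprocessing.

Yes, that creep is ordinary monochromator behavior, most likely slow thermal settling, and nothing here justifies reprocessing. The whole 0.08 eV drift is about 1% of my white line separation and tiny beside the roughly 4 eV core-hole width at Yb L3. The drift within each set of four scans is smaller still, so aligning before merging would make no visible difference.

Edge steps of 0.62 and 0.71 are both good for transmission. They just mean slightly different amounts of ytterbium in the beam, which normalization takes care of. The overlaying scans also show no sign of progressive beam damage.

I'll keep the merges and plot the normalized spectra together from about 8920 to 8980 eV, marking the Yb(II) and Yb(III) white line positions. A dominant lower energy peak for the amide, replaced by the higher energy one after silver triflate, makes the point. If the amide has a small feature at the Yb(III) position, "mostly Yb(II)" already covers it, and I don't need to fit a percentage.

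For the methods, I'll give the foil calibration energy and say that four scans were averaged per sample, with reference drift below 0.1 eV over six hours. On to the figure.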